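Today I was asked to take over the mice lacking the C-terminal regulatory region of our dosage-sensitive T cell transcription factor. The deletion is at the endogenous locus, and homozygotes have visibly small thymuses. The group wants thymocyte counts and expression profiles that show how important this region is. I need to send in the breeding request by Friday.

A small thymus could still understate the damage. Such deletions can double or triple protein, possibly by weakening self-repression, and the surplus can partly compensate. So Friday's request must include null carriers, letting me breed deletion-over-null mice alongside homozygotes.

Whether our factor overexpresses is unknown. I will stain a retained region in stage-matched thymocytes and calculate (mutant − null)/(wild type − null) from geometric mean fluorescence. I will phenotype both mutants, keep null heterozygotes as dosage controls, and make whichever mutant scores nearest one my main comparison against wild type.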